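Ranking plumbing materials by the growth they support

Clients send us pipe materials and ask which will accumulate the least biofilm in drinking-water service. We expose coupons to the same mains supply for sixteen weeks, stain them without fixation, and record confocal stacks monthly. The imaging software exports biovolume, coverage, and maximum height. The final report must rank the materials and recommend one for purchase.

1. Optimize staining on the heaviest growth, increasing time or concentration until interiors brighten no further. Include sterile coupons, because background may also increase.
2. Examine XZ and YZ sections of each material's biggest clusters every month. Even at 10% coverage, clusters may stain as shells, allowing a material with several times more cells to tie with a cleaner one.
3. Reserve half of every coupon for an independent measurement, because replicate images share the error. Sonicate it for about three minutes in filtered, dechlorinated water, then scrape, rinse, and pool.
4. Measure total and intact cells by flow cytometry, plus intracellular ATP (total minus 0.1 µm filtrate). Use both assays, because incomplete dispersal can distort counts. Express results as concentration × pooled volume ÷ sampled area.
5. For hollow clusters, report biovolume before and after filling outlines in each slice. The first value is a lower bound, while the second may include real cavities.
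6. Rank by counts and ATP wherever clusters are hollow, because biovolume may flatter the worst material.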